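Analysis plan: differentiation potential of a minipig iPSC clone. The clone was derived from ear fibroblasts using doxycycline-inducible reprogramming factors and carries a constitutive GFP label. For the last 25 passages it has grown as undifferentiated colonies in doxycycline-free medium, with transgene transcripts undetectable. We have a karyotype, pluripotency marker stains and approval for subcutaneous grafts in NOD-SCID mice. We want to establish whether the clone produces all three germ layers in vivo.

The schedule depends on what sustains self-renewal. When pig iPSCs need induced factors, their tumors can keep that need and shrink within days of losing doxycycline. Such grafts are grown on the drug to about 10 mm and collected roughly a week after it is stopped. This clone has renewed itself for 25 passages with the transgenes off, so there is no drug support to lose. We will run the ordinary teratoma assay.

Cells will be collected from their usual medium and injected subcutaneously, and mice will drink plain water throughout. We will measure grafts twice weekly and harvest at the approved size or time endpoint, or earlier if welfare requires it.

The primary outcome is donor-derived ectoderm, mesoderm and endoderm. We will assess histology alongside βIII-tubulin, smooth muscle actin and SOX17 staining, counting only signal that overlaps with GFP. We will also report the number of mice with tumors out of those injected. A positive result will support three-lineage differentiation, while the ability to contribute to chimeras will remain untested.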